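A materials chemist would naturally assume that Prussian Blue nanoparticles in water, where they're stable, make the perfect intact reference. But move them into neutral buffer and their absorbance drops at once, reversibly, because of pH. Against water, that drop gets scored as destruction.

Now picture an ecologist who leaves coral eggs in containers that admit sperm, and scores each embryo as a cross between colonies. Where fertilisation is sparse, all may come from the parent's own sperm. Both people have measured a sum and reported it as one of its terms.

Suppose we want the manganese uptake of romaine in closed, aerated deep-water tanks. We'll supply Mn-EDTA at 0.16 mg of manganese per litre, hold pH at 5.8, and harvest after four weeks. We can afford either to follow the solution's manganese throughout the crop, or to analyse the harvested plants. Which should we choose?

The first option gives us a sum again, since every exit from solution counts. Uptake is our real destruction, our real cross. Any other loss is our pH effect or selfing, and it pushes the estimate upward, possibly twofold or more. The chemist can simply take a new reference in buffer. We can't, because our extra loss has no confirmed cause or timing.

So choose the plants. Depending on the system, none to over half of the manganese leaving solution isn't found in them, and the gap can be wide even with chelate at pH 5.8. Don't tell yourself it's in the roots. Dry, weigh and analyse roots, young leaves and mature leaves separately, and total mass times concentration. If you ever have only solution data, say "at most", and apply no stock correction.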